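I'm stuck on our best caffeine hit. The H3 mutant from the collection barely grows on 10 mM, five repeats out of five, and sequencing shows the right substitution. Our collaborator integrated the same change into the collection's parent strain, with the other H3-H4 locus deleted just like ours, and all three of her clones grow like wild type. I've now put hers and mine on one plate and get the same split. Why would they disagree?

My bet is that your collection strain carries a second change that causes the sensitivity, alone or together with the substitution. Five repeats of one isolate all share its background, whereas her three clones, if independent, test the substitution three times. In order of likelihood, I'd consider these causes.

1. Your strain has an unrelated mutation. Many defects in TOR signalling, cell wall integrity or vacuolar function cause caffeine sensitivity, and sequencing H3 would miss them all. Backcrossing or rebuilding removes it.

2. Your strain is aneuploid, diploid or petite. Check DNA content by flow cytometry and growth on glycerol, though a single extra chromosome usually needs sequencing coverage to detect. An earlier stock may be unaffected.

3. The constructs differ. Her clones could retain a wild-type H3 that masks the effect, or have a different promoter or marker that alters histone dosage. Check both loci by PCR in both strains and sequence the whole cassette, including H4, watching for mixed peaks.

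Check ploidy first, because a diploidised stock keeps its markers and still mates, but would confuse both tests below. The quickest functional test is to replace your mutant cassette with the wild-type version. If the strain stays sensitive, the background is responsible. If it recovers, the substitution is needed, although her clones suggest it isn't sufficient.

If yours is haploid, I'd also start a cross to an opposite mating type strain carrying the wild-type cassette and the same second-locus deletion, so that histone dosage stays constant. Make sure you can distinguish the cassettes, dissect about 20 tetrads and score on 10 mM caffeine alongside both parents. Sensitivity segregating 2:2 independently of the cassette means one unrelated mutation. Sensitivity in only about half the mutant spores means the substitution needs a second change. Perfect cosegregation sends you back to the constructs, while poor viability or irregular ratios suggest a chromosome problem.

Hold the downstream experiments and freeze this isolate now. So far, you can say only that the collection strain is sensitive. If the phenotype needs both changes, sequence pools of sensitive and resistant mutant spores, since that interaction could be worth more than the original hit.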